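When you prepare peptide-lined pores in a coarse-grained model and backmap them for atomistic umbrella sampling, the secondary structure you assign can shift the free energy. For melittin taken from MARTINI 2.2 to CHARMM36, a crystal-derived kinked assignment gives a higher pore nucleation free energy than a continuous helix, by roughly 25 kJ/mol in cholesterol-free POPC. In that membrane, only the helix gives a metastable pore. Both profiles look converged, so the usual convergence check misses this dependence. Results differ between labs, however, so check it in your own system.

The gap arises because the assignment sets starting structures that 50 ns atomistic windows do not erase. Kinked preparation leaves a mixture of U-shaped and spanning peptides, whereas helical preparation leaves mostly spanning ones. One possible explanation is that trapped U shapes stabilize the pore less, but kinked preparation also puts fewer peptides in the coarse-grained pore, which could explain the gap instead. The kinked assignment frees both end residues as well as the hinge, so the difference belongs to the whole assignment.

If experiments indicate membrane-spanning helices, proceed as follows.

1. Use a continuous helix as your working default, with 60° proper dihedrals and 400 kJ/mol force constants along the whole backbone, ends included. For melittin, expect mostly spanning peptides and a lower free energy.
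2. Prepare the kinked assignment identically in the same membrane, since hinged peptides can also span. Run three independent replicas of each.
3. After backmapping and 50 ns of atomistic simulation, compare the number and shapes of pore-lining peptides to see how the preparations differ.
4. Compute both profiles even if the open pores look alike, since the free energy also depends on the windows leading up to them.

The helical default agrees qualitatively with oriented circular dichroism and neutron scattering on melittin, but that does not make its free energy correct. An imposed helix may also persist through short windows and give too low a value. Don't assume that the effect carries over to other peptides, other force fields or longer windows.

The kinked assignment is still adequate if you only ask whether melittin lowers the cost of a pore. Keep the hinge if evidence shows that your peptide is bent within pores.

When the size of the free energy or the metastability of the pore matters, let the comparison decide. If the profiles agree within replica error, use the helix. If they disagree, report both as dependent on preparation.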